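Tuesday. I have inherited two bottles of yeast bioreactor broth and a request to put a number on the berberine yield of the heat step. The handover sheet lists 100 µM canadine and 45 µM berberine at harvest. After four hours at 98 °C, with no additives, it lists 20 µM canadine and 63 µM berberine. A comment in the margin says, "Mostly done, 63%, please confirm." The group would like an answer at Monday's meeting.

I can't confirm 63%, because 45 µM was there already. Heating made only 18 µM, an 18% yield. Meanwhile 80 µM canadine went away, leaving 62 µM unexplained.

Should I call that degradation? It is too early to say. Making berberine takes four electrons out of canadine, and I lose sight of canadine as soon as the first step happens. Much of that 62 µM could be sitting halfway. The leftover 20 µM therefore doesn't cap further gains, and a day and a half of heat can give around four times the product formed in four hours. Above all, I need to heat for longer.

Today I'll remeasure the unheated broth for canadine, S0, and berberine, P0. Then I'll fill capped vials to the same level, so that their air headspace matches, and pull three each at 0, 4, 12, 24, 36 and 48 hours at 98 °C. My berberine curve must extend to S0 + P0, about 145 µM.

For every pull, I'll use molar canadine S and berberine P to fill three columns. Consumption is 1 − S/S0, net yield is (P − P0)/S0, and the missing pool is S0 − S − (P − P0).

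I'll call it finished when berberine holds steady within replicate scatter across pulls many hours apart. Only a plateau or a decline lets me label the remainder as lost. Thirty-six hours is just a planning figure, so I'll heat spare vials in case it is still rising at 48.

The halfway forms are an inference, so I'll see whether berberine gains outstrip canadine losses in the later intervals, and I'll look at m/z 338 for dihydro species.

I won't promise 80%. Some broths may give nearer a third, for reasons that remain untested. On Monday I'll give our measured net yield and heating time, noting that a different vessel, aeration, medium or temperature needs a fresh time course.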